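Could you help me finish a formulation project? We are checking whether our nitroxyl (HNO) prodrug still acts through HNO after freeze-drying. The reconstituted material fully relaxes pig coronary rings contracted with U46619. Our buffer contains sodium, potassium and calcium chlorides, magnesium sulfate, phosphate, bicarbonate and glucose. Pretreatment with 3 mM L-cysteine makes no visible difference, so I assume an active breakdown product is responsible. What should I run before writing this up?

Cysteine can fail to block a true HNO donor when the buffer has no metal chelator, and yours has none. Your result is therefore inconclusive, and you should record it that way alongside the buffer recipe. The suspected, but unconfirmed, reason is that copper oxidises HNO to nitric oxide (NO), which goes on relaxing the ring.

The essential change is to repeat the work with about 26 µM EDTA present from start to finish. This rescues inhibition of Angeli's salt in rat mesenteric arteries, but the evidence goes no further than that donor and tissue, so verify it in your coronaries.

To do so, assign rings from each heart to four treatments: prodrug, prodrug with cysteine, Angeli's salt, and Angeli's salt with cysteine. Give the cysteine at 3 mM, five minutes ahead, and take every curve to its plateau. Any further group of pigs needs its own Angeli's salt pair, since success in diseased vessels cannot vouch for healthy ones.

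Next, look for NO using 100 µM hydroxocobalamin, given 15 minutes ahead. Expect it to move a DEA/NO reference curve about four- to eightfold. Resistance to it would not tell you whether cysteine is working, and ODQ cannot settle the matter because it inhibits both NO and HNO responses.

Then work out ΔpEC50, which is the control value minus the scavenger value, and convert it to a fold shift with 10^ΔpEC50. Report ΔpEC50 and the change in maximal relaxation with confidence limits. Accept either a rightward displacement or a lower plateau as inhibition.

If cysteine inhibits both agents, HNO remains a supported explanation, although direct reaction with your material could look the same. If only Angeli's salt is inhibited, you have evidence against extracellular HNO and a reason to pursue breakdown products. If neither is, fix the assay before judging the formulation.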